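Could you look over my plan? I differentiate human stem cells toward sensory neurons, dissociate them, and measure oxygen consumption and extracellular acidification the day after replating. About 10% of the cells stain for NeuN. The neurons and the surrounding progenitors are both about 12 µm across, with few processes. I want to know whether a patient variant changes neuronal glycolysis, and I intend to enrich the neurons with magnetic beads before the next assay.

Each well's rates are the sum of all its cells' activity, with bigger cells generally contributing more. In overnight adult rat dorsal root ganglion cultures, a tenth of the cells can dominate both readouts, probably because those neurons are huge. There, assaying sister wells with the neurons washed out can show that purification is unnecessary.

Your neurons are the same size as their neighbors, so the other 90% probably supply most of the signal. Enrich as planned, treat both genotypes identically, confirm purity and viability, and normalize to cell counts.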